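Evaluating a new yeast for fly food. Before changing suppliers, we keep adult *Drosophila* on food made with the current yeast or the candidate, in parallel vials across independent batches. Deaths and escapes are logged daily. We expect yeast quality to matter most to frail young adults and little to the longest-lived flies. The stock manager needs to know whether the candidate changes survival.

1. Plot pilot mortality against age on a log scale, because this advice comes from worms and fly timing may differ.
2. If the lines separate early and then converge, prespecify the generalized Wilcoxon test, since late deaths would dilute a logrank comparison. For proportional or late effects, keep logrank.
3. Using R's survival package, run `survdiff(Surv(day, dead) ~ yeast + strata(batch), data = flies, rho = 1)` to emphasize early deaths. Also report logrank (`rho = 0`).
4. Judge the supplier by the Kaplan-Meier mean lifespan difference and its confidence interval, because nonsignificance does not establish equivalence.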